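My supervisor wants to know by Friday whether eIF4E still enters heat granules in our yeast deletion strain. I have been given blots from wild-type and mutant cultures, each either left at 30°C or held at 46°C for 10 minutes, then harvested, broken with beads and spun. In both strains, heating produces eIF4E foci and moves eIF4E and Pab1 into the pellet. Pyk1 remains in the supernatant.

I should quantify these native blots as they stand. Crosslinking with formaldehyde before lysis matters when mild stress produces foci whose proteins can wash out during fractionation, even as Pab1 pellets. Our only stress was 46°C, which makes sturdy granules, and eIF4E evidently survived extraction in both strains. There is no missing signal for fixation to recover.

I'll calculate eIF4E's pellet-to-supernatant ratio after heating and divide it by the same strain's 30°C ratio. With the images in agreement, that enrichment supports stable recruitment in the mutant under severe heat.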